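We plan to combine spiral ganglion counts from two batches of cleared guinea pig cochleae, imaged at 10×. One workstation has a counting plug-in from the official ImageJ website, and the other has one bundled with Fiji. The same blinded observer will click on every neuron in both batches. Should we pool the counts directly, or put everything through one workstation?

Most people would worry about differences between observers, but you have only one.

Software from two sources can matter too, because programs may apply different unseen criteria for a cell. The automatic counter ITCN is an example. Its ImageJ website version reportedly runs at a fixed threshold of 0.0 and gives about 1.6 times the manual count, probably by admitting faint peaks. Its users need the UC Santa Barbara version at 0.1, or a rough whole-cochlea multiplier of 0.63.

That error requires the software to decide what is a neuron, however. Your observer makes every decision, and the plug-ins merely add up clicks. Use both workstations and pool the counts directly, with no correction.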